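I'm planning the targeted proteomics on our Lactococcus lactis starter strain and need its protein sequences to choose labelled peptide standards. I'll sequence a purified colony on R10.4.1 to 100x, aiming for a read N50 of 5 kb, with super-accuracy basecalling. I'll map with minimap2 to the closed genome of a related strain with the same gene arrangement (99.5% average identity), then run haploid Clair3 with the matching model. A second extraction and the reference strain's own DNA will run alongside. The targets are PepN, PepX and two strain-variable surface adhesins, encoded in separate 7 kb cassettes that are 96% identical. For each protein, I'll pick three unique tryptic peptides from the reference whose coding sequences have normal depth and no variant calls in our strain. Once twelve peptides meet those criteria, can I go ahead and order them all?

Your rule treats the absence of a call as a match, so could a real difference go uncalled? That is unlikely in single-copy genes such as PepN and PepX at 100x. The adhesins are less safe. Their cassettes are 96% identical and longer than most of your reads, so many reads must be placed using internal differences alone. Because these genes vary between strains, parts of your first cassette may resemble the reference's second, and vice versa.

Reads could then land on the wrong copy and dilute a true variant until haploid Clair3 reports nothing. An exchange in both directions could leave depth normal. Your second extraction would repeat the error, while the reference DNA would map cleanly to its own genome, so both controls would look reassuring.

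I would order the six peptidase standards and hold the other six. Assemble your reads de novo, and confirm that reads anchored in unique flanking DNA support each cassette without mixed bases beyond ordinary sequencing noise. Then choose the adhesin peptides from those sequences.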